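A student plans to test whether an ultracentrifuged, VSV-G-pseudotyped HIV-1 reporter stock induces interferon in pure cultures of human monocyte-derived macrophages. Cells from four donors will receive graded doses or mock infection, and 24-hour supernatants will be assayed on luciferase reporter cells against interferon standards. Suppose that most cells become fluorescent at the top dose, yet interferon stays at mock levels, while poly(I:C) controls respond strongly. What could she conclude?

Let's begin with the luciferase, which reports active interferon in the supernatant. If the macrophages made none, we would see mock-level light, with responsive standards and poly(I:C) controls. That matches our result, so we ask whether anything could have hidden a response.

Could leftover virus suppress the reporter cells? It would have to erase the signal across all doses and donors without pushing readings below mock. That is unlikely, and spiking interferon into a top-dose supernatant would check it. The macrophages could also consume a trace of interferon, but hardly a substantial response.

We might also wonder about VSV-G, whose vesicles can concentrate with the virus and stimulate TLR9 in plasmacytoid dendritic cells. But those cells are absent from our pure cultures, and this mechanism would add interferon, whereas we have no increase to explain. Meanwhile, widespread fluorescence shows that the cells were well exposed to the stock.

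So she can conclude that this stock induces no detectable secreted interferon in these macrophages by 24 hours, even at a dose that makes most cells fluorescent, although they can respond to poly(I:C). She should state the detection limit from her standards and keep the claim to that time window.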